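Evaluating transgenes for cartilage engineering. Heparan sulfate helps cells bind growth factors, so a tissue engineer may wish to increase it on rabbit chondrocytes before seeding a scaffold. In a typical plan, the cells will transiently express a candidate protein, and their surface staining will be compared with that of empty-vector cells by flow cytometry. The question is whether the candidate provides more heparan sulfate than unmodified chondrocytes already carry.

The delivery reagent should be chosen with this question in mind. In human HEK293T cells, polyethylenimine (PEI) transfection depresses surface heparan sulfate staining. A protein that merely relieves the depression outperforms a matched mock while offering no gain over unmodified cells. Rabbit chondrocytes should not be presumed either susceptible or exempt, so the sensible default is Lipofectamine with an untreated reference.

Prepare candidate, mock and untreated cultures, and assay expression in parallel samples. Incubate cells suspended in PBS with 1% BSA with antibody 10E4 (10 μg/mL, 30 minutes, 4 °C), followed by FITC anti-mouse IgM. Establish background with secondary antibody alone, and analyze no fewer than 20,000 viable cells per sample.

The gap between mock and untreated cultures measures the effect of delivery in this cell type. Little or no gap is the starting expectation with Lipofectamine, and a candidate that only closes a gap has supplied nothing extra. Advance a candidate to scaffold trials only when it exceeds both references without PEI.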